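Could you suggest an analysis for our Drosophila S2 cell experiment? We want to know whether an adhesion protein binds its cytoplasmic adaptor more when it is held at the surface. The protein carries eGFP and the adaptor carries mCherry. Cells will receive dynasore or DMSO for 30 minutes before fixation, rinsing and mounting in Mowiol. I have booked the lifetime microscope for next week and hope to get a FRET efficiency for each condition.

Spend your first session finding out how much light dynasore contributes. It fluoresces green and red, can outlast fixation and rinsing, and can pull apparent eGFP lifetime to roughly a third of normal, imitating strong binding.

1. Mount cell-free, untransfected and eGFP-only preparations, each with drug or DMSO. Image both channels with your intended settings and delay.
2. Look for glow between cells before subtracting background.
3. Calculate the drug's photon share, f, as drug-dependent counts in untransfected cells divided by total counts in expressing cells.
4. Predict the lifetime as (1 − f)τcell + fτdrug. Unless the bias is well below your expected shift, switch to dynamin RNAi. A treated donor-only reference cannot reliably compensate, because f changes with expression and quenching.
5. With clean samples, calculate E = 1 − τDA/τD from lifetimes with and without acceptor, and confirm that uptake is blocked.

If you have polarisers, check acceptor anisotropy under donor excitation, which should fall with real FRET. Evidence for this interference is limited, so let your own S2 blanks decide.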